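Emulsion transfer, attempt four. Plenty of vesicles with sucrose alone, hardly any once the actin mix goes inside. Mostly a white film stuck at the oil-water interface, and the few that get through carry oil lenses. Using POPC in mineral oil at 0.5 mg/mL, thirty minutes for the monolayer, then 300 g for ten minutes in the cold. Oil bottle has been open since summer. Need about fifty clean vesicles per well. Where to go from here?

My best bet is a poor monolayer, with actin reaching the droplet surface before the lipid does, made worse by damp oil.

1. Use fresh oil, dry the POPC thoroughly and sonicate it in for thirty minutes. Give the interface an hour, and rest the emulsion five minutes on ice to coat droplets without polymerising actin.
2. Check density, since the actin mix may dilute your sucrose. Keep about 200 mM inside, add 5% OptiPrep, and match the complete mix's osmolarity with glucose outside.
3. Spin at room temperature, since cold oil drains slowly and encourages lenses. Compare 300 and 1,000 g.

Run actin buffer without protein alongside. If that fails too, suspect salts or density. If only actin fails, try 1 mg/mL lipid. Should lenses persist, switch to cDICE.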